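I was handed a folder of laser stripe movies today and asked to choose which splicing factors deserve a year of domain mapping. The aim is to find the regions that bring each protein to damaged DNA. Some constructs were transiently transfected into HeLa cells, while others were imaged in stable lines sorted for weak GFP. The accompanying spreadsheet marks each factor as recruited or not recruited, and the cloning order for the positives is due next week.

That spreadsheet may partly rank spare protein. Weakly expressed factors can be tied up in splicing, leaving too little free to form a stripe, so I could discard good candidates. Before ordering, I'll retest the negatives at two to four times the expression and, separately, after an hour of vehicle, 50 μM DRB or 100 nM spliceostatin A. Stripes with extra protein and both inhibitors would keep a candidate in, without proving normal endogenous recruitment. The precedent is narrow, so I'll also check that the drugs speed photobleaching recovery. Later, mutants must be compared at matched brightness.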